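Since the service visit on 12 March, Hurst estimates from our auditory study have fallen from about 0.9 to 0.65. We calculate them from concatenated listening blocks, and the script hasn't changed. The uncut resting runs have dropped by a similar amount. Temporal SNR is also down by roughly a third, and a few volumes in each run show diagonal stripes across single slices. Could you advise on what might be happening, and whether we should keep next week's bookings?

My best bet is a hardware fault causing spikes, and I would hold next week's bookings until the scanner passes a phantom test. Diagonal stripes in single slices are typical of k-space spikes, often from a loose cable or arcing connection. Added uncorrelated noise lowers temporal SNR and pulls Hurst estimates towards 0.5. The matching drop at rest rules out concatenation as the cause of the change.

Today, run your exact EPI protocol on a phantom for 10 to 15 minutes, check every slice, and compare with pre-service QA. Repeat with the audio equipment unplugged and removed, then with another head coil. If either change clears it, you have your likely source. If spikes persist, the engineer should check gradient connections and loose metal in the bore. A scan with RF transmission off can also reveal interference from a shielding leak. Compare old and new DICOM headers too, in case settings were reset.

Send the site physicist and engineer the striped images and dates now, since arcing can damage hardware. Resume when the stripes are gone and temporal SNR is back to baseline.

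Flag all data since 12 March. Despiking may rescue ordinary activation analyses, but I would rescan for Hurst estimates where possible. Separately, joining blocks can bias H, so validate that step on your older resting runs.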